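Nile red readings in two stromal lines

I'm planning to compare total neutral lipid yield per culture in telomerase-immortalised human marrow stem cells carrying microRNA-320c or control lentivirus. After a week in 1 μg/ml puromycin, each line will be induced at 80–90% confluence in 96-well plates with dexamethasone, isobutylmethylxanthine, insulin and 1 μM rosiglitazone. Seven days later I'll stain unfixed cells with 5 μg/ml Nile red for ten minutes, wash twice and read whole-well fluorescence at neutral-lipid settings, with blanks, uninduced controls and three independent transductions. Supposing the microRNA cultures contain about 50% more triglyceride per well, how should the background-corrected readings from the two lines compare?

Nile red barely fluoresces in water but becomes bright when it partitions into a hydrophobic environment. In triglyceride droplets it emits yellow-gold light, whereas in the more polar phospholipid membranes its emission shifts towards red. At neutral-lipid settings, roughly 485 nm excitation and 570 nm emission, the signal from differentiated marrow stromal cells therefore comes mainly from their droplets. A whole-well reading adds this up across the culture, and under matched staining conditions it rises approximately in proportion to the stored lipid.

One might wonder about cell number, since a microRNA could alter proliferation as well as differentiation. More cells, a larger fraction of adipocytes and more lipid per adipocyte could all raise the reading. That would matter for a claim about differentiation per cell, but you are measuring total yield per culture, and lipid gained by any of those routes counts. Extra cells would add a little membrane fluorescence, but this is small at these wavelengths beside the droplet signal of a well-induced culture, and each line's uninduced wells give you an estimate of it. Both lines also share the same selection, induction, staining and washes, so these give no particular reason to expect a distorted ratio.

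The microRNA-320c cultures should therefore read higher, at roughly 1.5 times the control after background correction. For example, if control wells give 10,000 corrected units, expect something near 15,000 from the microRNA wells. Subtracting only the cell-free blanks leaves a little cellular background in both readings and may put the ratio slightly below 1.5, while subtracting each line's uninduced signal gives the lipid gained on induction. Calculate the ratio within each transduction, and report the mean and spread of the three as relative neutral lipid yield per well.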